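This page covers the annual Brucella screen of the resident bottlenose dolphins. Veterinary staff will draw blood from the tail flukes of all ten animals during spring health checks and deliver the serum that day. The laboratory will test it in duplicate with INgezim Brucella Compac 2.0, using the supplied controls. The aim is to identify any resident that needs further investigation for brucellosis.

Zoo dolphins believed free of brucellosis cross this kit's cut-off at livestock dilutions, about one in four at 1:5 and one in fifteen at 1:10. One suspicion is that something in concentrated serum gets in the way of the kit's antibody.

1. Mix 12 µL serum with 228 µL diluent and transfer 100 µL to each of two wells. This final 1:20 dilution gets rid of the false reactions, and culture-positive striped dolphins still register.
2. Do not dilute further for extra assurance, because an infected dolphin can read negative at 1:40.
3. Run the controls as directed and read optical density (OD) at 450 nm. The negative control supplies the unblocked signal for comparison.
4. Work out percent inhibition as 100 × [1 − (sample OD / negative control OD)]. Retain the 40% cut-off, since changing the dilution is enough to clear the unwanted reactions.
5. Mark the setting as provisional, because it is our best bet and we have only a rough idea of its sensitivity. Refer any resident that is positive at 1:20 for veterinary investigation.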